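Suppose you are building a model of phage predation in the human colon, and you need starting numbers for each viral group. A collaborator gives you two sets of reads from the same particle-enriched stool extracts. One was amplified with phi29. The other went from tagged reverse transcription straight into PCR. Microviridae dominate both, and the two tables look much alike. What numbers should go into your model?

Get your starting numbers from extract that has never been amplified. Design quantitative PCR assays for the main Microviridae and double-stranded phages in your assemblies, run them against standards, and convert to genome copies per gram. Until then, run the model across a wide range of Microviridae abundances.

Why not just average two tables that agree? You know that phi29 favors small single-stranded circles, so the other route feels like an independent witness. But follow a single-stranded genome through it. It can bind primer while double-stranded genomes remain zipped shut. Reverse transcriptase will copy it, even though it is DNA. Then leftover tagged primer rides into the PCR, where it can tag the other end. Nobody had to add a second-strand step. That explanation is still untested, but Microviridae can dominate these libraries just as heavily, and your two witnesses may be making the same mistake.

Experience varies between labs, and we don't know the size of either bias. So check yours: spike known amounts of single- and double-stranded DNA into an extract, and see what ratio each route returns.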